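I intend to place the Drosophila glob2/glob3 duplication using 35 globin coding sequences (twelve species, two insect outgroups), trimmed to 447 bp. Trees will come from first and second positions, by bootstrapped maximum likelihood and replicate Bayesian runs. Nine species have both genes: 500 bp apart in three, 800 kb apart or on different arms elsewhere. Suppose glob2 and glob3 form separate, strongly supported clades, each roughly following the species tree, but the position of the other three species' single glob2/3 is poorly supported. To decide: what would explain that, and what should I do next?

Let's draw the two histories. In one, the duplication happened after the three single-copy species branched off, so their gene sits outside the combined glob2 and glob3 clades. In the other, it happened earlier and they lost a copy, so their gene is sister to one paralogue. The distinction rests on one deep, possibly short branch.

How much information do we have for that branch? Dropping third positions from 447 bp leaves 298 sites, many of them invariant. That can readily separate two long-diverged paralogues while leaving the order of closely spaced ancient splits unresolved.

Could gene conversion be responsible? It is plausible for copies 500 bp apart, and much less so for distant ones. But substantial conversion would pull the two paralogues together within a species or lineage. We instead see separate, strongly supported clades that each roughly follow the species tree, including the tandem cases. Short or very early conversion remains possible, but we have no sign that it is driving the uncertainty.

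We should also consider the root. Distant insect outgroups and unequal rates can attract long branches and shift the single-copy genes. With so few sites, that could add to the instability, so we should check whether their position changes when we remove the outgroups and root on glob1, or use an amino acid model.

The likeliest explanation is simply too little signal around the duplication. We can place it before the common ancestor of the nine two-copy species, but cannot yet say whether it preceded the split from the other three. Next, we should compare the three constrained placements with an approximately unbiased test, expecting that several may survive, and examine flanking genes and possible pseudogene remnants in the single-copy genomes. Closer dipteran outgroups would also help. If those three form the sister lineage and show no trace of loss, duplication after that split is the most parsimonious reading, although it remains provisional.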